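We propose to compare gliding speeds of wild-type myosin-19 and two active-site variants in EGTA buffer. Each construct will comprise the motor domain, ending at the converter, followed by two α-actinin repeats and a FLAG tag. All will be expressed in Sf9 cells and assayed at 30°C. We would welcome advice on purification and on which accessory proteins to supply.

Isolating a motor raises the question of whether loose partners will stay with it, much as splitting ribosomes with EDTA releases some of their own proteins. With native myosin-19, washed EGTA pulldowns retain regulatory light chain but probably shed calmodulin, which appears to fill most of the lever's IQ sites. I would ordinarily request a parallel calcium pulldown and add-back titrations, since an excess of the retained chain can slow the motor.

That loss requires light-chain binding sites, however, and your constructs stop before the first IQ motif. The α-actinin repeats form a lever that needs no light chains, so washing has none to remove. Express the heavy chains without light chains, use ordinary FLAG purification with thorough washes, and compare all three in your standard EGTA buffer without added calmodulin.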